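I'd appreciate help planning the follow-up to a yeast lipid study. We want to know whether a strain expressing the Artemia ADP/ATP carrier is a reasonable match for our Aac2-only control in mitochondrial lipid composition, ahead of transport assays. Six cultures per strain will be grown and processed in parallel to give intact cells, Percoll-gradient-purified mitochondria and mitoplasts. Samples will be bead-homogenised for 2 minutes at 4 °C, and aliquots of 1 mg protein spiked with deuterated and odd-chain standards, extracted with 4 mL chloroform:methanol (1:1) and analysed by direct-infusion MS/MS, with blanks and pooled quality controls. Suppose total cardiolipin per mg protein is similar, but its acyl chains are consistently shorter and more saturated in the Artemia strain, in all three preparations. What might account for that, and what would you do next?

My first thought is whether the two strains could have purified differently, with more endoplasmic reticulum, Golgi or plasma membrane in one. That could shift phosphatidylcholine or sterol measurements, but those membranes contain almost no cardiolipin. They could dilute cardiolipin per milligram of protein, but could hardly change its chains. The same shift also appears in intact cells, before any fractionation, so I can dismiss this explanation.

What would make the chains shorter and more saturated? Newly made yeast cardiolipin has that character. Cld1 then removes saturated chains and Taz1 replaces them with unsaturated ones, leaving mostly 16:1 and 18:1. A normal total with an immature profile therefore suggests less remodelling, or faster turnover of the mature species. Aac2 is abundant and binds cardiolipin tightly, so a foreign carrier with different abundance or binding could plausibly alter that balance.

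I should also consider an indirect route. If the Artemia carrier supports respiration less well, the cells could differ in growth phase or metabolic state at harvest despite being grown in parallel. Remodelling responds to respiratory state, so this could be large enough to explain the shift. It would change the cause, although the membranes would still differ.

I'd conclude that the difference is real, most likely reflects less complete remodelling, and means the strains match in cardiolipin amount but not composition. Next I'd check the existing spectra for monolysocardiolipin, whose accumulation would point to limited reacylation by Taz1, whereas no rise would fit reduced Cld1 activity. I'd also see whether phosphatidylcholine and phosphatidylethanolamine share the shift, which would implicate general fatty acid supply. Then I'd compare carrier abundance, growth and respiration at matched growth phase. For transport, I'd normalise to carrier amount and compare both carriers in a cld1 deletion background, after confirming that the profiles converge, or in liposomes of identical composition.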